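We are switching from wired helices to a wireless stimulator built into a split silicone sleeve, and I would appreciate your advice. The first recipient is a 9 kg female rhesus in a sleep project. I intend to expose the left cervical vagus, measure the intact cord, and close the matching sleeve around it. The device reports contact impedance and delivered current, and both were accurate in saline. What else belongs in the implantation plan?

Find the sympathetic trunk before sizing the sleeve. In rhesus macaques it can hug or join the vagus, so your cord may contain both nerves, which telemetry cannot distinguish. Dissect it clear under magnification, carefully splitting any common epineurium without cutting fascicles.

Before closure, run 30-second trains at 30 Hz while she breathes unassisted under propofol. Increase current gradually, since helical thresholds may not transfer. Seek repeatable respiratory slowing beyond 20% with a nearly unchanged pulse. Cardiac acceleration is a tentative sign of trapped sympathetic tissue, so check by repositioning the sleeve and stimulating again.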